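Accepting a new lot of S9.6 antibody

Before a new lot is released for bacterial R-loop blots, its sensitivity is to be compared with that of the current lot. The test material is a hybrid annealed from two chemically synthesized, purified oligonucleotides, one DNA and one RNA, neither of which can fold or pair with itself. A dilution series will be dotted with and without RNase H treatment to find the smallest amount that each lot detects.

Blots of bacterial genomic DNA can need RNase III because double-stranded cellular RNA survives extraction and attracts S9.6. This material contains no cellular RNA, and its one RNA strand cannot pair with itself. The ordinary RNase H control is therefore sufficient.

1. Anneal the strands in equal molar amounts under RNase-free conditions, so that the hybrid concentration is defined.
2. Divide the stock, treating one half with RNase H and the other with buffer alone. Identical incubation makes the enzyme the only difference.
3. Prepare twofold dilutions of both halves and dot them on duplicate membranes, so that each lot sees the same material. Add a buffer spot to define background.
4. Probe one membrane per lot, matching antibody concentration, washes and exposure, since each affects apparent sensitivity.
5. Confirm that RNase H abolishes the signal, which shows that binding depends on the hybrid.
6. Record the lowest amount visible above background, and release the new lot if it performs as well as the current one.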